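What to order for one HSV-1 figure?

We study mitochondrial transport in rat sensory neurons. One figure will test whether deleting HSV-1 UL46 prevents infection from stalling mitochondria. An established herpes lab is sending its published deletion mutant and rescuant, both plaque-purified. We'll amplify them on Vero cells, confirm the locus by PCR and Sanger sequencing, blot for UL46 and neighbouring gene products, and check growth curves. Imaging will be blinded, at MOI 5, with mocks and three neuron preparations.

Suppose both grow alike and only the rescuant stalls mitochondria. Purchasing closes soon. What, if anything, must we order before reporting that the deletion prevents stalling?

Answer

It comes down to whether UL46 is the only relevant difference between the two stocks you put on the neurons. A deletion can disturb neighbouring genes, but your locus sequencing and blots address that. Unequal infection could also mimic protection, although with titred stocks, similar growth and MOI 5, it is an unlikely explanation for a clean split across three preparations. Mocks and blinding take care of handling and scoring.

That leaves the rest of the genome. A rescuant made from the mutant controls for any secondary mutations the two still share, which is why it is the standard comparison. It cannot control for differences acquired or fixed during and after the rescue. HSV-1 stocks are mixed populations, each plaque pick captures one lineage with whatever variants it carries, and your Vero amplification gives the two further opportunity to diverge. Sanger reads across UL46 see a tiny part of roughly 152 kilobases.

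Matching growth curves offer less reassurance here than you might expect. Several HSV-1 functions are largely dispensable in culture yet affect kinase signalling, membrane fusion or axonal biology. A change in US3, UL13 or a glycoprotein could plausibly alter calcium levels or motor regulation in a neuron while barely changing yield. If your mutant stock carried such a change and the rescuant did not, every planned check could pass and you would credit the wrong gene. Repeating the experiment with the same stocks would simply reproduce the error, and their having been published doesn't tell you what is in your passage.

I would order whole-genome sequencing of both amplified working stocks, deep enough to reveal substantial mixed variants, and compare them directly. Most likely the pair will be fine, but a hidden difference is a realistic enough risk to justify two samples when the figure rests entirely on them. If nothing consequential separates them outside UL46, report that the deletion prevents stalling under your conditions. You don't need to commission another mutant for that claim.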